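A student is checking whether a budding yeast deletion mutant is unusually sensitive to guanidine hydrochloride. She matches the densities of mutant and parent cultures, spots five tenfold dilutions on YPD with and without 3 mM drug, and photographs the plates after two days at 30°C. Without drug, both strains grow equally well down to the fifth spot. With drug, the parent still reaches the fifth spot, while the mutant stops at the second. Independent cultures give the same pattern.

**1. How does such a pattern arise?**

Each spot receives a tenth as many cells as the previous one, so growth ends where too few cells can form visible colonies. Losing three spots suggests a roughly thousandfold drop in visible colony formation by the day of scoring.

**2. Could the incubation conditions have made this dose harmful to yeast generally?**

That happens at about 22°C, where 3 mM guanidine can slow or prevent even wild-type growth, particularly in dilute spots. Such plates need a dose series before sensitivity can be scored. Hers grew at 30°C, where this concentration barely affects wild type, and the parent's fifth spot confirms that it was tolerated. She has no reason to change the dose.

**3. What should she report?**

She should make the usual comparison, dividing each strain's growth with drug by its growth without. The parent's ratio is near one and the mutant's is far lower, so the mutant is hypersensitive to guanidine. She can report that result along with the medium, dose, temperature and incubation time.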